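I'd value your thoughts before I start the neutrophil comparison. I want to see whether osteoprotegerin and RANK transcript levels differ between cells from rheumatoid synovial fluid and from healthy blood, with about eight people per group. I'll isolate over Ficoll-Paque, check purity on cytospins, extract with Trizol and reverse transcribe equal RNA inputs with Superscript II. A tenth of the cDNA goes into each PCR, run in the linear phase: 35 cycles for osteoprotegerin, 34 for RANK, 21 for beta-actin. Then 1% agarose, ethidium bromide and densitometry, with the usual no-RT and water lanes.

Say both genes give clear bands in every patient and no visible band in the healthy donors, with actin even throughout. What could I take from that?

I first wonder how much an empty lane can hide. A visible band needs a few nanograms, roughly ten billion molecules. Thirty-five cycles at realistic efficiency amplify roughly a hundred million to a few billion times, putting the threshold around several to a hundred starting copies. Healthy cells could have transcripts below that, but this would not undo the comparison. With equal inputs and identical cycles, clear bands in eight patients and none in eight donors mean more template in the patients. Actin at 21 cycles, within its linear range, makes a large loading difference unlikely.

Next I consider other cells, since synovial macrophages can express RANK and fibroblasts osteoprotegerin. With roughly ten times a neutrophil's RNA, 1% contaminants could supply a tenth of the sample, enough to matter at these cycle numbers. However, Ficoll leaves most such cells at the interface, and they are conspicuous on cytospins. To explain the pattern, both sources would have to persist in every patient. I would expect variable carryover to give bands that track the cytospin counts, so uniform bands from essentially clean preparations would favour neutrophils.

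Given clean cytospins, I would take it that both transcripts are more abundant in rheumatoid synovial neutrophil preparations than in healthy blood neutrophils. I would report the healthy samples as below detection, without claiming that the genes are off or calculating a fold change. Separating rheumatoid disease from the effect of entering an inflamed joint would need further comparisons, starting with the patients' own blood.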